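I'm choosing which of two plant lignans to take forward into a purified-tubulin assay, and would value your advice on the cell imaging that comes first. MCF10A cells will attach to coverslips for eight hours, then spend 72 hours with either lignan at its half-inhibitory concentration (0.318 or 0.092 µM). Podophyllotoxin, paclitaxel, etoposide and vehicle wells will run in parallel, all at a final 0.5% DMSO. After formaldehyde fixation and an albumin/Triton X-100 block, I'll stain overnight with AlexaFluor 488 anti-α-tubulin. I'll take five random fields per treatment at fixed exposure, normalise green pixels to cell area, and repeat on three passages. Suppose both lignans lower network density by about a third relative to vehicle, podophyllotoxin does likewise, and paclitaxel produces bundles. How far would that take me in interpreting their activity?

Tubulin imaging of this kind was developed on flat, adherent cells, and it relies on thin cytoplasm and comparable cell shape between treatments. Attached MCF10A cells suit it well, provided the vehicle wells are still subconfluent at 72 hours.

Treatment could undermine that comparability, though. Arrested survivors often enlarge and flatten, and a 50% increase in area would lower density by a third with no polymer lost. That much spreading is plausible, but your etoposide wells test whether arrest alone produces the effect, and spreading leaves long, intact filaments that look different from a depolymerised network. Formaldehyde also retains soluble tubulin, but the resulting haze would tend to understate polymer loss if you threshold for filaments.

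Provided etoposide leaves the network largely intact, your result would support both lignans disrupting microtubules in a podophyllotoxin-like way, as opposed to stabilising them like paclitaxel. It would not establish direct binding or a binding site. Nor would it rank them, since similar effects are expected at equally inhibitory doses. If you can take only one forward, choose the 0.092 µM compound, which achieves the effect at about 3.5-fold lower concentration, and let the purified-tubulin assay test whether it acts directly.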